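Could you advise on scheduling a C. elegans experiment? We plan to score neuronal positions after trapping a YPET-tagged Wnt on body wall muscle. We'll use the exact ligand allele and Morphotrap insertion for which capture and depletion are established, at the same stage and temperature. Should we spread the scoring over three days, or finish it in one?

Replication only helps if the intervention works, and a trap chosen just for its compatibility with a tag may catch nothing, giving reproducible false negatives. This same trap fails to capture EGL-17::YPET visibly, and no one knows why. That ligand needs a muscle EGL-15(5A) sink, with capture and depletion checked directly because only about half its target cells are displaced.

That danger comes with a change of ligand, and you are using the very pair and conditions already validated. Keep Morphotrap and schedule as usual. Use three independently grown batches on separate days, each with controls lacking the trap, and score them blind.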